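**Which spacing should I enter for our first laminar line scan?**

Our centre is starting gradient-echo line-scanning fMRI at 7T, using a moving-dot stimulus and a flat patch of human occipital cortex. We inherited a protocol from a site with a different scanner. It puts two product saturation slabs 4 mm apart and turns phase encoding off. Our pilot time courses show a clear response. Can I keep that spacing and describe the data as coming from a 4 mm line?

**Best answer:** Measure it first, because thick slabs have soft edges and can leave a far wider line. Your spacing gives roughly 7–9 mm on some systems, while others need overlap to get that narrow.

Take phase-encoded images with functional timing, plus an unsaturated reference. Start at +4 or +5 mm and step down, overlapping only while enough centre signal survives. Keep the narrowest setting with adequate temporal SNR and report its measured half-maximum width.

Narrowing sacrifices the line's own signal. For about 4 mm, program thin, sharp inner bands plus thick outer ones.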